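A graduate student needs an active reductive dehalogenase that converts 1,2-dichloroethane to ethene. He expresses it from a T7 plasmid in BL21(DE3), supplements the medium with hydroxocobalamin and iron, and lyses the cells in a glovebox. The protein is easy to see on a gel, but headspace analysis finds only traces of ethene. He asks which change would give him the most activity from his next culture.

Most people would first push expression harder. To see why that may fail, suppose cells make polypeptide at rate S but can fold it and install cofactors at a maximum rate M. In this simplified picture,

active enzyme formed = min(S, M) × time,

active fraction = min(1, M/S).

Once S exceeds M, extra synthesis thickens the band without adding ethene. The sensible choice is therefore whichever system gives the most product per amount of cells.

Begin with trc in DH5α, which can substantially exceed BL21(DE3) even with unassisted B12 import. Slower synthesis may favour maturation, although the promoter's separate contribution is unknown.

If cobalamin supply limits M, more transporter should help. Transcription from a helper equals copy number times transcription per copy, so faint background transcription could suffice on an abundant plasmid. Accordingly, add pRSFDuet bearing btuCEDFB even though T7 polymerase is absent. It can lift loading and activity about twofold, though this explanation is unproven.

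Test the choices by measuring ethene from equal cell amounts, changing only the host in one pair and replacing the helper with empty vector in another.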